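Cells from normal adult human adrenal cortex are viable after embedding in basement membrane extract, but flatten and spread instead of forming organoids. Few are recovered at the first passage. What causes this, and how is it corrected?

Most likely the embedding itself is the cause. Adult cortical cells form organoids by self-assembly, which gel probably hinders, so they grow adherently and are lost at passaging.

Seed them without matrix, about 30,000 per well in low-adhesion 24-well plates, in organoid medium with WNT3A, R-spondin, EGF and FGFs. Expect floating organoids within a week. Split according to cell counts and use them by passage three, when expansion fades.

Attached cells stay behind when you harvest the gel, so recover them with TrypLE and move them to suspension.

- If cells still spread, suspect the plate coating.
- If spindle cells dominate, suspect fibroblasts. Reduce serum and preplate for 30 to 60 minutes. Cortical cells have lipid droplets and stain for SF-1.
- If you need a matrix, success is uncertain, so compare recovery on a spare aliquot. Aggregate for three days, then embed at 1,000 to 2,000 cells per µL in at least 75% extract on prewarmed plates, inverted for 20 to 30 minutes at 37°C.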